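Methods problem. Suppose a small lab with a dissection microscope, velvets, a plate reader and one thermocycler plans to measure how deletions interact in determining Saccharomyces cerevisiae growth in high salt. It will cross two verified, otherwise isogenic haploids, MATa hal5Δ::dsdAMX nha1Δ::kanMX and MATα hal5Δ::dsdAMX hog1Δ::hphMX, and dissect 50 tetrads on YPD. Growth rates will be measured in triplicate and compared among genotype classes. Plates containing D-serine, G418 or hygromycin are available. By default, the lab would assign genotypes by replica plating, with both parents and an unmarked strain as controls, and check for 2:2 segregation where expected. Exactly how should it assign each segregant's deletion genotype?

Both of your parents carry hal5Δ::dsdAMX, so every spore inherits it and D-serine distinguishes nothing. The two segregating deletions have different markers, and kanMX and hphMX do not confer cross-resistance, so two drug plates can in principle resolve all four classes.

The most plausible source of miscalls is that hal5Δ impairs potassium uptake and increases sensitivity to toxic cations, including aminoglycosides. A marked spore might therefore grow poorly and be scored as unmarked. However, both parental controls are also hal5Δ, so they show whether each marker protects in that background. If the triple mutant alone failed on a drug, you would see tetrads with too few resistant spores, which your 2:2 check would expose.

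The MX cassettes also share promoter and terminator sequences, so recombination between them could separate a marker from its expected locus. Such events are rare and would usually disturb segregation or spore viability. They are too infrequent to justify PCR on 200 spores.

As I recall, HOG1 and NHA1 lie roughly 50 kb apart on chromosome XII, so you should expect an excess of parental ditypes. That affects class sizes without making the markers less reliable. At an estimated 15% recombination, 50 complete tetrads would still give about 15 spores in each recombinant class, enough for a useful growth comparison. Dissecting on YPD also avoids selecting against the salt-sensitive genotypes.

The risk of undetected misassignment is low, so use your default. Replica plate onto G418 and hygromycin with the planned controls, and score tetrads showing 2:2 segregation for both markers. Call spores resistant to G418 alone hal5Δ nha1Δ, those resistant to hygromycin alone hal5Δ hog1Δ, those resistant to both hal5Δ nha1Δ hog1Δ, and those resistant to neither hal5Δ only.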